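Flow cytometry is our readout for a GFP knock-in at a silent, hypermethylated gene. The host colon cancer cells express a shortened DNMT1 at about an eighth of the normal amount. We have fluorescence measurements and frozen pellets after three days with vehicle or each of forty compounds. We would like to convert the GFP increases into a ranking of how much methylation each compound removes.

Bisulfite-sequence the promoter from those pellets, and rank compounds by measured methylation loss. The reason follows from how fluorescence arises.

In a simple model, a fraction m of promoters is methylated and gives output a, while the remainder gives output b. Mean fluorescence above background is then F = ma + (1 − m)b. Inferring m from F requires that the drugs leave a and b unchanged.

With intact DNMT1, a generally stays near zero. Scarce, truncated DNMT1 can preserve methylation while leaving genes primed, probably through poor recruitment of histone-modifying repressors. An EZH2, EED or class I HDAC inhibitor alone can then raise a enough to increase F roughly tenfold or more at constant m. The same fluorescence therefore has two possible causes.

Report F(treated)/F(vehicle) and m(vehicle) − m(treated) separately. Induction without methylation loss suggests chromatin-mediated derepression, which you can check by promoter ChIP and qPCR of other methylated genes. Support for this behavior is limited to one allele and cell background, so calibrate with known inhibitors beside parental cells.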